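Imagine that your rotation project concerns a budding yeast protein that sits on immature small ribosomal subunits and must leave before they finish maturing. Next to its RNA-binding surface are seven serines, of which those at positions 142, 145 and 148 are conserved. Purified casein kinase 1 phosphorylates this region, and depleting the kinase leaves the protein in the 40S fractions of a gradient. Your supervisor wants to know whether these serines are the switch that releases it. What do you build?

Build the triple alanine mutant at 142, 145 and 148 on the same day as the seven-alanine mutant. Those three are conserved and have the spacing this kinase likes.

Why not try all seven and narrow down later? Because the other four may help grip the particle. Change three, and you have a protein that holds on but cannot be told to leave. Change seven, and it may slip off unaided. The cells look healthy, and you abandon a correct idea.

So also make overlapping pairs within the trio, the trio plus a neighbour, the other four alone, and the trio as glutamates. Run growth tests and gradients beside the wild type, then follow whichever mutant sticks most. You expect delayed rRNA processing, and relief with glutamates if they mimic phosphate adequately.

Now, this reversal is known from one protein, and looser binding is the inferred explanation, so check yours. If the seven-alanine protein is a poorer kinase substrate yet supports better growth, ask whether less salt washes it off the particle.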